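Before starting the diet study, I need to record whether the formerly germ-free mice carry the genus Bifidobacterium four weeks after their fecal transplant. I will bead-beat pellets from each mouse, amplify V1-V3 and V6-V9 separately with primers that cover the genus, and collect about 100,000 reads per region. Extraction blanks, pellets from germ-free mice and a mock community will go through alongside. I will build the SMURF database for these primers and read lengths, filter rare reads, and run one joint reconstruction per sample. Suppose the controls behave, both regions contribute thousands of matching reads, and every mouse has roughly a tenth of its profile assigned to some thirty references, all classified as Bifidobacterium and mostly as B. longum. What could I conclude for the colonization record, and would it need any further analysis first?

The record needs a statement about a genus, so I have to judge each possible error by whether it could create a whole genus at a tenth of the profile. Reagent contamination and reads leaking between samples can both produce false detections, but they matter most when bacterial DNA is scarce or the signal is faint. These pellets are rich in bacteria, the matching reads number in the thousands, and the blanks and germ-free pellets would have exposed a contaminant on that scale.

Could I be detecting DNA left over from the transplant? Sequencing cannot tell living cells from dead ones, but material passes through a mouse gut in hours. Even allowing for mice eating feces, an inoculum that never multiplied could not remain this abundant after four weeks.

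The thirty references deserve more thought. SMURF looks for a mixture of database sequences that explains the reads from both regions, and those regions were amplified separately, so nothing physically links them. Close relatives can fit almost equally well, and one organism missing from the database may have its reads shared among many neighbors. I therefore cannot count thirty strains, and the B. longum label is less secure than the genus. Yet every one of those candidates is a Bifidobacterium. Moving reads among them would change the names on the list while leaving their sum nearly untouched. Both regions also supply their own matching reads, and the mock community came out properly, so I have no reason to suspect that the reconstruction invented the group.

Differences in lysis, primer efficiency and ribosomal gene copy number mean that a tenth of the profile need not be a tenth of the cells. Even a severalfold bias, however, would leave presence beyond reasonable doubt, and finer taxonomic work would not alter the entry.

I would confidently record every mouse as colonized with Bifidobacterium at four weeks, at roughly ten percent of the reconstructed 16S profile, and start the diet study without further analysis.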